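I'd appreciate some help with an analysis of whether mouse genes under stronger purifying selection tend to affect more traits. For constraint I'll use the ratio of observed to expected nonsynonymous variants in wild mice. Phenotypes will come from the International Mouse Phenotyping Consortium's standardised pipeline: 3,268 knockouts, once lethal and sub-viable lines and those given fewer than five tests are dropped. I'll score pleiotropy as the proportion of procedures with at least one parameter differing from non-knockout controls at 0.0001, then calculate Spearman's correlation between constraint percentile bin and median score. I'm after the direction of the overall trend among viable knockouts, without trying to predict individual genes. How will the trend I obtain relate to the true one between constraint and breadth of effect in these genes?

The observed/expected ratio measures how thoroughly selection has removed amino acid changes from a gene, with lower values meaning stronger constraint. The IMPC score comes from separate animals put through a standard battery of tests, largely regardless of what is known about the gene. Well-studied genes therefore don't accumulate phenotypes simply through attention. Using a proportion allows for lines receiving different numbers of procedures, and counting each procedure once limits inflation from closely related parameters.

Both measures are noisy. Short genes have few expected variants, and a threshold of 0.0001 misses modest phenotypes. Could that alter the direction? Errors would have to track constraint strongly enough to create or reverse a trend, for instance if constrained genes were systematically tested with more mice or more sensitive procedures. A standardised pipeline gives little reason to expect that. Misplaced genes and missed effects mainly flatten the relationship, and 3,268 lines provide substantial averaging, although low hit counts may leave some bins with tied medians.

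Dropping lethal and sub-viable lines removes many highly constrained genes with broad effects, but your question concerns viable knockouts, so this matches the population you want to describe. Likewise, taking bin medians hides gene-to-gene scatter, which can make Spearman's coefficient much larger than it would be for individual genes, but you are only asking for the overall direction.

Your trend should therefore have the same direction as the true one among these genes. If more constrained genes affect more traits, median score will rise with constraint, probably less steeply than the true breadth of effect does. That will appear as a positive correlation if higher percentiles mean stronger constraint, or a negative one if you rank by the raw ratio.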